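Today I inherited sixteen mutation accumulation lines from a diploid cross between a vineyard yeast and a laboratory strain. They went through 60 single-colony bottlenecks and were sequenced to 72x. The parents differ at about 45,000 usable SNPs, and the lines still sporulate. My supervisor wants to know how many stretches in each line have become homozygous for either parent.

With this many markers, shared read errors could fake homozygous pairs and triplets even at 72x, so I cannot count every run. I will require ten consecutive SNPs before merging and hold smaller runs aside unless independently confirmed. Ten is only lightly tested, so I will also sequence four sister spores from each of several lines. Real tracts must come out 4:0, while 2:2 or 3:1 exposes a miscall. My final cutoff for all sixteen will be the smallest SNP count from which no tract is contradicted.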